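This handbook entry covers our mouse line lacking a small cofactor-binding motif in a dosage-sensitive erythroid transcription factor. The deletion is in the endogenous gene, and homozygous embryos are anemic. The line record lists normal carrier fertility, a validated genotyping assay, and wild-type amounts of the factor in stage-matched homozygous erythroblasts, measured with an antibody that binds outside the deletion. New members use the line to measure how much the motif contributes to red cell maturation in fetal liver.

Most people would begin by comparing homozygotes with wild type, and for this line that is correct.

1. Read the protein entry in the record. Some regulatory deletions double or triple a factor's abundance, which can conceal part of even a marked defect. Those lines need deletion-over-null animals to bring the dose nearer normal. Ours has wild-type amounts, so that concern does not apply.

2. Set up timed matings between deletion heterozygotes. About a quarter of the embryos will be homozygous and a quarter wild type, giving controls of matching age and background. No null cross is required.

3. Process littermate livers together and count cells at each maturation stage. Use markers that the factor does not control, because altered marker expression could be mistaken for missing cells.

4. Sort equivalent stages for any expression analysis, so that a different mixture of cells is not read as altered gene regulation.

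5. Report the difference between homozygotes and wild type across several litters as the effect of losing the motif, since protein dosage is already matched.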